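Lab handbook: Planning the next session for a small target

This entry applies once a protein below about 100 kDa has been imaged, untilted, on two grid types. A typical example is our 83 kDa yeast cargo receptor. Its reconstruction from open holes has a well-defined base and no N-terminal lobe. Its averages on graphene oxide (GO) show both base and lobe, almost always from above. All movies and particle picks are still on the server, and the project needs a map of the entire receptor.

Search the open-hole data for intact receptors before requesting a tilted session. Tilting costs signal, whereas a lobeless map may be hiding complete particles seen from the side. Spend most of your effort on steps 2–4.

1. **Process GO particles separately and match similar views between grids.** This establishes which density identifies the lobe.
2. **Start from all open-hole picks, rejects included, and exclude the big lobeless classes.** These dominate classification, and routine cleanup may have discarded rare complete particles.
3. **Reclassify the remainder in 2D with more classes.** Change the count and repeat until new complete views stop appearing, because uncommon views need room to separate.
4. **Accept sparse classes that show the lobe and secondary structure.** Trust this selection over 3D classification, which may leave partial and complete molecules mixed.
5. **Record the intact fraction and compare orientations with GO.** The evidence behind this procedure is narrow, and it helps only if intact particles exist and add views.
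6. **Pool complementary intact sets, delete duplicates and refine jointly.** Each preparation then covers the other's gaps.
7. **Top up scarce views with untilted open-hole images.** Micrographs required equal particles needed divided by intact particles per micrograph, so 45,000 particles at nine per image would take 5,000 images. Choose the thinnest ice containing particles, since thick ice can make classes unusable. Prefer holey gold for its consistency and usable area, without expecting it to protect the protein.
8. **Validate the map.** Examine angular coverage, directional resolution and helix count against prediction. A weakening lobe suggests that partial particles slipped in, so tighten the selection.
9. **If reclassification does not supply the views, collect a pilot at 30–35°.** Tilting can improve maps at this size, but outcomes vary. Require new views with clear secondary structure and a better map before continuing.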